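A filter designed for typical cases removes unusual ones, and its survivors then misrepresent the sample. The genome comparison program SKA2 treats short sequences seen fewer than five times as errors. With shallow sequencing, many real sequences are that rare, so true differences disappear and bacterial isolates seem too closely related.

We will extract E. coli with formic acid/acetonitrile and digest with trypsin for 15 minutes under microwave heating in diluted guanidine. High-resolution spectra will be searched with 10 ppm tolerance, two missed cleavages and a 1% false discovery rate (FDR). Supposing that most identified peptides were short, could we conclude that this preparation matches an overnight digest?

The cleavage limit, like the minimum count, decides what can appear. Where shallow sequencing pushes real sequences below one boundary, brief digestion pushes real peptides beyond the other. Those with three or more uncut sites are never scored, so even a poor digest could look thorough. The conclusion would be unsupported.

In such preparations, heavily miscleaved peptides can be the majority, and a limit of five typically returns about 2.4 times as many peptides. Calculate every fragmented precursor's mass, identified or not, as M = z × (m/z − 1.0073). Conventional digests have roughly 85% below 3,000 Da. Then allow about 6,000 Da and sweep from two missed cleavages to five at unchanged FDR, going higher if necessary. Use the lowest limit at which counts level off.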